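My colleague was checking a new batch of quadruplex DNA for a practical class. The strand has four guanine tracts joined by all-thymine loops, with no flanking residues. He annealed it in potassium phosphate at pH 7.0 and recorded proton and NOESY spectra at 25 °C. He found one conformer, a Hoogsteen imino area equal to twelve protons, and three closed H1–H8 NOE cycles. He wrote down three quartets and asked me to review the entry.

The loops contain only thymine, so this strand has no cytosines to pair over an outer quartet. A neutral spectrum can undercount when a stacked C•C pair exchanges between protonated and neutral forms, broadening away the four guanine iminos beside it. Such folds call for counting across a pH series that extends below 6.

Thymine does not take up a proton in this range, so that extra work is unnecessary here. Twelve protons at four per quartet give three quartets, and the NOE cycles agree. I would approve the entry as written.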